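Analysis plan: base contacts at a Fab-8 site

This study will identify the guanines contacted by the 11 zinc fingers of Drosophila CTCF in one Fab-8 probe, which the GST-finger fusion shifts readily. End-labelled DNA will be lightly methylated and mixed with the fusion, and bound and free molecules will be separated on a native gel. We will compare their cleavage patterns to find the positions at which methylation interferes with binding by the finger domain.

Choice of protein. The isolated fingers are unsuitable for ruling out candidate CTCF sites, because some Bithorax complex sequences escape them while binding an equal mass of full-length protein. This study rules out no candidates. It concerns the fingers' own contacts on a probe that they bind, so the finger fusion is the appropriate reagent and a standard interference analysis applies.

1. Each strand will be labelled in a separate preparation. Methylation will be limited to roughly one modification per molecule or fewer, so that effects can be assigned to individual positions.

2. Protein will be titrated to shift only part of the probe, since an excess could drive weakened molecules into the bound fraction. GST alone and an unrelated probe must give no corresponding complex.

3. Bound and free DNA will be recovered, cleaved with piperidine and run at equal counts on a denaturing gel, beside cleaved input DNA and a sequence ladder.

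4. Each guanine band will be corrected for background and normalised to bands well outside the motif in the same lane, to remove differences in loading.

5. For each position, we will divide the normalised bound intensity by the normalised free intensity. A ratio near one means that methylation there has little effect. A ratio well below one means that it hinders binding.

6. The procedure will be carried out with three independent binding reactions per strand. Positions whose bands cannot be resolved will be left unscored.

7. Guanines that are consistently depleted from the bound fraction will be marked on the motif as positions of close approach in the major groove.

We will proceed with the existing GST-finger fusion and report the result as the contact map of the CTCF finger domain on this Fab-8 probe.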